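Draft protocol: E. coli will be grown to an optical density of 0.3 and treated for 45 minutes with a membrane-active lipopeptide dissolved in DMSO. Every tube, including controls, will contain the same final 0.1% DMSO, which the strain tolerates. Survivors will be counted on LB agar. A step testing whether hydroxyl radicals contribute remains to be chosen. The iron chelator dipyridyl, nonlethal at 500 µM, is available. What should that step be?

Comments: Solvent toxicity is dealt with by the matched, tolerated DMSO. The missing step is harder, since it means subtracting one process from cells already under attack. An additive that is safe separately may then cause harm, or fail to subtract anything.

Dipyridyl would be that additive, and poor survival with it could be misread as clearing radicals of blame. While harmless alone, it can amplify a membrane-active compound's radical signal, DNA damage and lethality. Reports from different labs are mixed, so establish what it does with this lipopeptide:

1. Prepare solvent and lipopeptide tubes at 0, 250 and 500 µM dipyridyl from at least three independent cultures.
2. Count colonies and measure the radical probe hydroxyphenyl fluorescein by flow cytometry in all conditions, with no-dye controls.
3. Calculate log reduction against solvent at each chelator dose.
4. If signal and killing both fall, conclude that radicals may contribute. If killing persists at baseline signal, they are probably unnecessary. If the signal holds or rises, record the test as inconclusive.
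5. Whatever the outcome, compare both readouts with and without oxygen, omitting chelator. Use anaerobic starters and purged medium, and confirm that an obligate aerobe cannot grow.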